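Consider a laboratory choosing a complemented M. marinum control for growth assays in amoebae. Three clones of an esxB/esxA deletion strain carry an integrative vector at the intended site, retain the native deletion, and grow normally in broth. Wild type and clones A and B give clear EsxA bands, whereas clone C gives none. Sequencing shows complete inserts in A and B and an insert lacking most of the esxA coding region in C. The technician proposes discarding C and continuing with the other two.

The technician's proposal is sound. A missing band is misleading when a genetically correct complement may be making a small amount of EsxA, enough for intracellular growth but too little for detection. Clone C has no intact esxA gene at either locus. Its blank lane therefore reflects a real absence of full-length protein, and it should be discarded like any clone with a defective insert. Longer exposures would not alter that decision.

Clones A and B proceed to routine validation. Amoebae are infected with each clone, wild type, and the deletion mutant at similar starting loads, and bacterial fluorescence is recorded for about 72 hours at 25°C. Each curve is normalized to its initial value. Fold changes at a preselected time then give the rescue fraction, (complement − mutant)/(wild type − mutant), which is zero for no rescue and one for full rescue.

At least three independent experiments provide the uncertainty, and both clones are reported. A clone is accepted when its growth reliably exceeds that of the mutant and approaches that of wild type.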